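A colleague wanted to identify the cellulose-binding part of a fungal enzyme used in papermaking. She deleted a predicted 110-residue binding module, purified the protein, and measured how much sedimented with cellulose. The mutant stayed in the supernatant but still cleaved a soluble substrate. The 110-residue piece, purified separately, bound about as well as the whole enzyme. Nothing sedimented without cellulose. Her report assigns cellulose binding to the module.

Her assignment is sound. Loss of binding after a large deletion can mislead when it is the only evidence, because the deletion may disable a binding site next door while sparing catalysis. Here, however, the removed piece binds cellulose with no neighboring sequence attached, which places the activity within it directly. Small deletions across the flanks are unnecessary for that claim. She should calculate the bound fraction as pellet/(pellet + supernatant) for each protein, show the replicates beside the cellulose-free controls, and name the module as planned.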